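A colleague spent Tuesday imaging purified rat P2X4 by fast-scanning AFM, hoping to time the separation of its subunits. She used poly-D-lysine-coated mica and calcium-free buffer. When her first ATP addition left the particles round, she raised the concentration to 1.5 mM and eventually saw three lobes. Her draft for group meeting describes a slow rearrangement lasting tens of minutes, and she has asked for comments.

Repeat the experiment on uncoated mica before assigning that timescale to P2X4. Poly-D-lysine keeps this receptor still but appears to blunt its response. With loose attachment, she should expect lobes within seconds at a much lower dose. Needing extra ATP was the cue to question the surface.

She should expose fresh mica to 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature, then rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. After adsorbing receptors for about 30 minutes and rinsing gently, she can add 200 µM caged ATP, record a baseline at two frames per second, and apply a calibrated flash. Many receptors will slide around. Aligning and averaging about ten at each elapsed time recovers detail, without imposing symmetry or choosing only lobed particles.

UV alone should have no effect, and washout should reverse the change. The cause of the slowing is not established, so she should also try her coated mica with this same buffer and flash.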